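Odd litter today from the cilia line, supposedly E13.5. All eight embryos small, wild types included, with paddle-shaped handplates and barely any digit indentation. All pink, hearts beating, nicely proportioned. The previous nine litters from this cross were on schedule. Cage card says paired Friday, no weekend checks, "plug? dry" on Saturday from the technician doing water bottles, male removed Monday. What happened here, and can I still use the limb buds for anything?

Most likely the litter is simply a day younger than you thought. Paddle-shaped handplates with barely any indentation fit about E12.5, and uniformly small, healthy embryos, wild types included, point to timing rather than a phenotype. Saturday's plug was doubtful and the male stayed until Monday, so mating on Saturday night would give E12.5, and Sunday night E11.5.

To confirm, stage them against Theiler criteria or run a hindlimb photograph through the eMOSS limb staging tool. An angular handplate with visible digit rays suggests E12.5, while a smooth, round one without rays is nearer E11.5. Use the wild types, since cilia mutations can alter handplate shape.

The limbs are perfectly usable at their actual stage. E12.5 is good for Sox9 staining of digit condensations, Gli1 and Ptch1 expression, GLI3 processing blots and ARL13B staining of cilia. It is late for Shh itself and early for interdigital regression or skeletal preparations. Fix in 4% PFA at 4°C, overnight for in situs or one to two hours for immunostaining, or snap freeze for blots. Compare littermates and keep them out of your E13.5 dataset.

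Next time, pair Monday to Thursday with early morning plug checks, or separate after one night. If a plug is doubtful, record the whole possible mating window on the card.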